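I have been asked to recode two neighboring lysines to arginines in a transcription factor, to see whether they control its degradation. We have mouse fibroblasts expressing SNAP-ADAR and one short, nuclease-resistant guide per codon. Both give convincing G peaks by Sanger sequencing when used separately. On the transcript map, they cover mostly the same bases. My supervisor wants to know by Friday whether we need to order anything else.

A quick answer of "we need a guide spanning both lysines" would confuse surviving in the cell with staying on the message. Guides of this kind seem to bind briefly and leave the edit behind, which frees the shared bases for the next guide. I could spend weeks replacing reagents that already work together.

So I will put both into one transfection mix, each at its established dose. The evidence for this is narrow, and I cannot assume it covers mouse fibroblasts. Alongside the mixture, I will run each guide with a distant guide that also recruits SNAP-ADAR, keeping the total amount equal. That matters because all the guides draw on one enzyme pool.

I will add complementary DNA to capture residual guides before reverse transcription and read G/(A+G) at both positions. If the yields match the controls, I keep the mixture. If they fall below the usual single-guide yields with any partner, I titrate the dose. Only a drop peculiar to the overlapping pair would make me stagger or redesign.

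For Friday, my answer is that we need no new lysine guide yet.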